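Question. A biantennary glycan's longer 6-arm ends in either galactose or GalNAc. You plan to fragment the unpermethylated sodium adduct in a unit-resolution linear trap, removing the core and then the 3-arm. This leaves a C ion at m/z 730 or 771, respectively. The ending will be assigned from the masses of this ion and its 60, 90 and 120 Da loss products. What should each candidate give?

Model answer. A trap's modest resolution is no obstacle, since the candidates lie 41 Da apart.

The ion is prepared in stages, and the order of such stages can alter how strongly each product appears. Indeed, taking the 3-arm off last changes the 1→6 pattern from about 5:3.5:1 to about 4:6:1, which can be mistaken for evidence of a 1→3 linkage. That error, however, requires an inference from peak heights. This assignment uses peak positions, which stay the same whichever loss leads.

The experiment can proceed as planned. A galactose ending gives m/z 730, with products at 670, 640 and a weak 610. A GalNAc ending gives m/z 771, with products at 711, 681 and a weak 651. Assign the ending by whichever series appears.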